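Can the level in a basin reveal how fast the tap is running? Fly cells bathed in fluorescent dextran take it in and soon begin returning it to the medium. An actin inhibitor slows both movements, so after long labelling a large uptake defect can vanish from view.

In bacteria, some flavin-based reporters can lose brightness although their gene remains active, partly because the cells degrade them. Each reading is taken as a measure of the tap, yet also depends on the drain.

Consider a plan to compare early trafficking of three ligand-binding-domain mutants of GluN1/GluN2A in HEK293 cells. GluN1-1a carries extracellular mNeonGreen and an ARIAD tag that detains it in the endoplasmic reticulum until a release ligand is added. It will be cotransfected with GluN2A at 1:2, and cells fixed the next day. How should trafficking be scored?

Scoring the next organelle along means measuring another open basin, which need never fill. Receptors enter the Golgi as dextran enters a cell, and transport removes them as degradation removes reporter. Low occupancy could therefore make wild type indistinguishable from a trapped mutant.

Expect that GluN1/GluN2A may show no increased overlap with the Golgi marker GM130, yet reach the surface by 60 minutes. A shorter pulse rescues the dextran assay, but here even 15-minute samples can be flat, and the receptor might bypass the Golgi altogether. Because laboratories' results conflict, check wild type by both readouts, using the Golgi rise of GluN1/GluN3A at 30 minutes as a positive control.

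If the pattern holds, apply 1 µM ligand for 60 minutes, fix, and stain unpermeabilized cells for mNeonGreen. Compare each mutant's ratio of surface staining to native fluorescence with that of released wild type.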